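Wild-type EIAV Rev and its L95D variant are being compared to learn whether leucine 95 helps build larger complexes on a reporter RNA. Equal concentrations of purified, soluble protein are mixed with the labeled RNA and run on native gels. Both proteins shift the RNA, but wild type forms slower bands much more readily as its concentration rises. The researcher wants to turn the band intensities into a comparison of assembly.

A mutant's signal reflects every step the protein must complete to produce it. In cells, export roughly follows the amount of nuclear Rev multiplied by its effectiveness on the transcript. L95D disrupts nuclear localization as well as multimerization, so lost export cannot identify which mattered. Export experiments therefore need L95D with a C-terminal SV40 nuclear localization signal, or the milder E109K.

Here, purified protein meets RNA in a tube. The localization term drops out, leaving binding and assembly, and the ordinary comparison with unmodified L95D is valid.

Each band's background-corrected intensity is proportional to the RNA it contains. It follows that:

1. The bound fraction equals all shifted signal divided by total lane signal.
2. The higher-order fraction equals signal above the first shifted band divided by all shifted signal.

Plot both against protein concentration. A smaller higher-order fraction at comparable binding supports a role for leucine 95 in assembly on this RNA. Whether export needs that assembly is a separate question, whose answer tends to vary with transcript length.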